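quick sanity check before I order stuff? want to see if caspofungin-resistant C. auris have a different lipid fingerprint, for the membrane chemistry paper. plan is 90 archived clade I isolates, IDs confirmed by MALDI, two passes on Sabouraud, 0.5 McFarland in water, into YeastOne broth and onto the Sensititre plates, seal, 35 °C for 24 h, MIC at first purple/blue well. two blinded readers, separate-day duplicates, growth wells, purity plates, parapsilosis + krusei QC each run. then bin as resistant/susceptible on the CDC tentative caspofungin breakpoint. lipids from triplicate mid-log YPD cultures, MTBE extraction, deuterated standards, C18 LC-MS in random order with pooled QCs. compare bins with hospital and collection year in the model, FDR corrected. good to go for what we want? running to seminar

The lipid comparison can only be as meaningful as the resistant and susceptible labels, so both halves of the workflow need weighing. On the chemistry side, matched mid-log cultures, deuterated standards, random run order and pooled QCs cover growth state, recovery and drift. Growth without drug suits a search for a constitutive fingerprint. Relatedness could confound the comparison, but restricting it to clade I and modelling hospital and year reduces that risk reasonably well.

The labels are more vulnerable because of how C. auris behaves in caspofungin. Many isolates with wild-type FKS1 show paradoxical growth, surviving at high concentrations through cell wall stress responses. YeastOne reports metabolism through a colour change, so this residual growth can keep wells pink and push the apparent MIC to or beyond the tentative breakpoint of 2 µg/ml. Reading the first purple or blue well at 24 hours helps when there is a clear window of inhibition, but not when growth continues across the series.

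The existing controls would not catch this. Two readers and separate-day duplicates can agree on a reproducible artefact, while the parapsilosis and krusei strains show that the plates work without testing this behaviour of C. auris. The resistant bin could therefore contain many isolates that lack true resistance. That could dilute a real lipid difference, or yield a convincing fingerprint of stress tolerance that the paper would wrongly attribute to resistance. Fortunately, the same plates normally include micafungin and anidulafungin, which are less prone to this problem.

Binning on caspofungin alone carries a substantial risk of misleading, and confidence in that concern is high, although the number of affected isolates is unknown. Make one change by defining the groups through FKS1 sequencing, supported by the micafungin and anidulafungin MICs, with discordant isolates and those elevated only for caspofungin kept out of the main comparison. Do this before ordering the lipidomics supplies, since it will show whether enough resistant isolates remain. The lipid workflow can stay as planned.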